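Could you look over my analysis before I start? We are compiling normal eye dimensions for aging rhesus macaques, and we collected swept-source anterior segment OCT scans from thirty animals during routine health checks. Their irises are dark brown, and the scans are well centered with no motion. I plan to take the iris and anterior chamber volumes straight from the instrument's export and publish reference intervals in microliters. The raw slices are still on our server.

Intervals built from that export would probably set normal iris volume too low. Even in sharp images, pigment hides the root, and the pupil border is hard to separate from the lens, so automatic outlines leave tissue out. In people the shortfall can approach a tenth, while the chamber is only about 1% too large. Those sizes may not hold in macaques, so go back to your slices.

1. Redraw the root as far as the ciliary body junction throughout each scan. Spend the most care here, because peripheral tissue contributes most per unit area.
2. Include the whole pupil border and posterior pigment layer.
3. Bring the angle recess to its true apex, and repair the anterior lens line.
4. Ask a second person to review the boundaries.
5. Calculate both volumes as V ≈ (π/N) Σ(A × r). Here N counts evenly spaced full slices, the sum covers all 2N halves, A is area, and r is the centroid's distance from the scan axis.

Revisit eyes whose iris gets smaller or whose chamber shifts by more than a few percent. Then build your intervals from the corrected values.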